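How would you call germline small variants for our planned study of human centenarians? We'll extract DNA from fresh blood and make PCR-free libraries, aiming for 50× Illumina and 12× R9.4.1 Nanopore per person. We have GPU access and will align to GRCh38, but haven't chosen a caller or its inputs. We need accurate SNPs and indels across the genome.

People often worry first about amplification slippage in repeats, which your PCR-free preparation largely removes.

The decision that matters is whether a nearly complete body of evidence should be fused with a much weaker one. Returns from additional data shrink as the first source improves, but the capacity of bad data to mislead remains.

At 50×, Illumina leaves little to recover. A dozen Nanopore reads per site will still propose doubtful candidates and rival repeat lengths, so using everything could cost you correct indel genotypes.

Measure the depths you achieve, then run Clair3 on Illumina alone. Shallow R9.4.1 can double or triple the error of adequate short reads, even in a joint model trained for those depths. Combining is worthwhile for any sample that falls below about 15× Illumina, but at 50× expect no overall gain.

Since other labs have had mixed results, verify the choice on a reference genome with known variants that was left out of training. Reduce it to your depths and compare Illumina-only, Nanopore-only and Clair3-MP calls, scoring SNPs and indels separately. Change course only if the joint calls have less error.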